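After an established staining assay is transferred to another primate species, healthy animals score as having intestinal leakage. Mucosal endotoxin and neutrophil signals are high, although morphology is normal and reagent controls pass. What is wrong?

Most likely the stain is working, but you are scoring it against the original species' definition of normal. Mucosal signals reflect retained LPS and resident cells as well as leakage. Healthy African green monkeys, for example, can match some chronically SIV-infected rhesus for colonic LPS and myeloperoxidase despite intact epithelium. Pigtailed macaques also run higher than rhesus. Your animals may differ, so build a reference range from healthy ones, starting with ten to twenty matched for gut segment, age and housing, and check that known disease cases score above it.

Before calling it leakage, check epithelial continuity with claudin-3, and stain a distant node, such as the axillary, for LPS and E. coli. Continuous epithelium and clean nodes suggest the LPS is contained locally.

Next, consider whether the antibodies recognise something extra in this species, which no-primary and isotype controls cannot exclude. The quickest check is at high power: neutrophil signal should sit in cells with segmented nuclei. If it is in macrophages or eosinophils, retitrate or change marker. Different gut flora can also alter LPS antibody binding, so compare with 16S in situ hybridisation.

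Collection is the other suspect. LPS along cut edges or lying on top of the section suggests luminal carryover, which calls for cleaner handling and scoring only intact lamina propria. If just one colony runs high, screen it for subclinical infection.

Should healthy and diseased animals still overlap, use LPS staining in mesenteric nodes and liver, or an oral sugar permeability test. In experimental studies, each animal's own pretreatment biopsy is the best baseline.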